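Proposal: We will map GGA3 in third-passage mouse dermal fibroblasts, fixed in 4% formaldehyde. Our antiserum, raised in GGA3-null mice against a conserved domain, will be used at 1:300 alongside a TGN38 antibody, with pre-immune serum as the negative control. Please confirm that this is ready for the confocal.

Review: The plan identifies one member of a family by a reagent directed at a shared region. Such a signal sums everything recognized, weighted by abundance, so a plentiful relative can outshine a scarce target even when it binds poorly.

Mouse dermal fibroblasts have little or no detectable GGA3 but ample GGA1, also at the trans-Golgi network. You may well photograph GGA1 and call it GGA3. Pre-immune serum would still be blank, since immunization induces the cross-reactive antibodies too.

The host's tolerance of its own GGA1 is no evidence of specificity. Such sera can recognize GGA1 on blots, although their behavior in fixed cells is uncertain. Before imaging, blot these fibroblasts beside mouse brain for all three GGAs. Then stain wild-type, GGA3-null and GGA1-null cells identically, and accept as GGA3 only the signal that disappears with it. If GGA3 is undetectable, move to cells that express it, such as human fibroblasts, and validate the staining there.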